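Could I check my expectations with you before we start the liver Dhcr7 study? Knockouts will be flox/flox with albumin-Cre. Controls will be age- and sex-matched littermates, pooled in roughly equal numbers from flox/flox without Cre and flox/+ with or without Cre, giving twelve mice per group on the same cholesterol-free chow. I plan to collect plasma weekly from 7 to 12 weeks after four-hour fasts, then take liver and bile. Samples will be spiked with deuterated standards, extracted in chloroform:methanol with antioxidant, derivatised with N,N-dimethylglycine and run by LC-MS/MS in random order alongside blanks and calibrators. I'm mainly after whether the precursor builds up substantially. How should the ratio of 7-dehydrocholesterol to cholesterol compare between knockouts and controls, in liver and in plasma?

Let's imagine we found little difference despite clean blanks and good calibrators. Working backwards, we might have lost 7-dehydrocholesterol to oxidation or light before adding the standards, which cannot report earlier losses. But erasing a many-fold rise would require near-total destruction, since proportional losses in both groups preserve the contrast. With prompt freezing, dim light and antioxidant extraction, that is unlikely.

Further back, could our pooled controls already be abnormal? Cre-positive heterozygotes lose one hepatic copy, but the remaining copy should clear nearly all the precursor, as expected for a recessive defect. Even if that subgroup made up a third of the controls and its ratio doubled, the pooled baseline would rise by only a third. That couldn't conceal substantial accumulation, and we can inspect the genotypes separately.

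In the knockouts, albumin-Cre should have acted extensively by seven weeks, and cholesterol-free chow keeps synthesis active. Hepatocytes will accumulate the precursor and export it in lipoproteins, although other tissues will still supply cholesterol.

We should therefore see a markedly higher ratio in both liver and plasma, roughly tenfold or more above a near-zero control baseline, with plasma elevated throughout weeks 7 to 12. Cholesterol may well remain the dominant sterol.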